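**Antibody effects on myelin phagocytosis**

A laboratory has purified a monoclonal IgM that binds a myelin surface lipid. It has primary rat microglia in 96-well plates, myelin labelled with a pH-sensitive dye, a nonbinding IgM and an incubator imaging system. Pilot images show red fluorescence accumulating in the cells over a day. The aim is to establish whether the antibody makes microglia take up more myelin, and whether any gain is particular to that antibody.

These two questions need different references. Vehicle shows whether uptake has risen, while the isotype shows whether the rise is specific. The isotype cannot serve both purposes because control IgM can itself lower uptake. A control that removed a third of the basal signal would make an inactive antibody look 1.5 times as effective.

1. On every plate, give cells and myelin the test antibody (T), control IgM (C) or vehicle (V). Remove preservatives and match the buffers.
2. Use spare wells for equal doses of both antibodies, such as 20 and 80 µg/mL.
3. Supply complement, for example as 0.5% serum without heat inactivation, since enhancement may otherwise be lost.
4. Image every two hours for 24 hours, subtract background and calculate the area under each curve. Primary cultures may separate within a few hours, whereas BV-2 cells can need more than ten.
5. Calculate T/V, C/V and T/C within each of at least three independent experiments. Obtain confidence intervals from the log ratios and report all three. For a dose series, test each antibody's vehicle-normalized slope against zero.
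6. Apply the deciding rule: **uptake has increased only if the T/V interval lies above 1.** The increase is specific only if T/C also passes. When T/C passes alone, stimulation is unproven, and C/V shows whether suppression accounts for the difference.

If the control differs from vehicle, try a second nonbinding IgM. Check that enhancement shrinks with Fc blockade and disappears with unrelated membranes. Cytochalasin D verifies internalization but cannot verify stimulation, because it also stops basal uptake. Confirm uptake by measuring CNPase in lysates with both controls, recalculating C/V because early lysates may show no suppression.

The evidence for suppression comes from one laboratory and one control product, and its mechanism is unknown. Measure it each time instead of applying a standard correction.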